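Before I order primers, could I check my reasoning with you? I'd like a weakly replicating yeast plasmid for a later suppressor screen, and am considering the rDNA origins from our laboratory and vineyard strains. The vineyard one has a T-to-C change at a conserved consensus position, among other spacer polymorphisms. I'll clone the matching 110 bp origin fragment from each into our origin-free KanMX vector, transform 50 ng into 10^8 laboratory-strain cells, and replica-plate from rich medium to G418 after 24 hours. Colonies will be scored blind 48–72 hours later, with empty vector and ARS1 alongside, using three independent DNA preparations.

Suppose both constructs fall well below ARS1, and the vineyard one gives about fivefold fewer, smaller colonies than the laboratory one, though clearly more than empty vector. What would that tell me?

Let's trace what a colony requires. After 24 hours without selection, a transformant's descendants must still carry the plasmid and keep replicating it on G418. A weak origin gives more plasmid-free daughters, so we get fewer, smaller colonies. The host and backbone are shared, and the empty vector and ARS1 bracket the range.

We might worry that 110 bp omits another site that the vineyard strain uses as its origin. To reverse the ranking in the native spacer, that site would have to compensate for a large defect, and selectively in that strain. We are cloning matching fragments of the known origin, and a change at a conserved consensus position already offers a simple explanation, so that seems unlikely. Flanking DNA may affect absolute activity, but it cannot invalidate the comparison between the two plasmids we would actually use.

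Could the vineyard colonies be integrants? An uncut plasmid with only 110 bp of homology integrates very rarely, and integrants should grow as stable, full-sized colonies. Small colonies clearly above background point to poor autonomous maintenance.

We would conclude that both fragments are weak but functional origins, and that the vineyard one is weaker in this vector and host. The fivefold figure describes colony yield, which need not scale directly with firing frequency. The T-to-C change is the likeliest cause, although a single-base swap would be needed to separate it from any other differences within the fragment. Go ahead and order the primers, with the vineyard construct as the leading candidate for the screen.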